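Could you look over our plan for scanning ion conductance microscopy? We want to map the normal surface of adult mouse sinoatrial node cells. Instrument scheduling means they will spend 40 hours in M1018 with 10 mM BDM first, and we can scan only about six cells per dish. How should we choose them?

First make sure the dish is worth sampling. Under those conditions, cells lose length and round up, although you could still find a few convincing spindles to scan. Replacing BDM with 20 µM (S)-nitro-blebbistatin preserves both length and shape.

Not every lab sees the same thing, so try both drugs on split isolations. At 0 and 40 hours, use random, wide optical fields to record length, cell number and the percentage of all cells that are elongated. Scan randomly selected cells from whichever condition holds up best. If you can't compare, go with (S)-nitro-blebbistatin.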